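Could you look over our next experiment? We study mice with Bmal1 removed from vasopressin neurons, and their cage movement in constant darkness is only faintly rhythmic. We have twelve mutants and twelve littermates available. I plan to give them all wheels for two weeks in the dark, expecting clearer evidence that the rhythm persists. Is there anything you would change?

Expect most mutants to lose their running rhythm after 10–20 days, even though faint home-cage rhythms usually last. Wheels may sharpen nothing, and two weeks could miss the decline. Persistence can depend on assay and timing, although robust mutants' period shifts generally agree across assays.

Record for four weeks, logging movement too, and leave half of each genotype without wheels. Score each animal's first and last ten days separately by chi-square periodogram, then compare rhythmic fractions within the same assay and window. Other groups' findings vary, so check the pattern in your mice.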